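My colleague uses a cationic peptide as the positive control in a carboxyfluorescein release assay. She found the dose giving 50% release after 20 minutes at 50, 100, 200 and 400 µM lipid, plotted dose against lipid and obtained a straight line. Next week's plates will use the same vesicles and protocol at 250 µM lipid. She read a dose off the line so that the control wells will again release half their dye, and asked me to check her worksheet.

Her approach is sound. The line is an equi-activity fit, P = x(L + W/K), where P is total peptide, L is lipid and W is the water concentration. Trouble arises when someone reports x as the real bound peptide per lipid, or K as the real partition coefficient. Both are apparent values, and K can be severalfold higher than tryptophan fluorescence would indicate. A question about binding would call for measuring free peptide from emission spectra.

She, however, wants only the dose that reproduces a level of leakage. That is the very quantity she measured, and her prediction holds whatever the slope means physically. Her new lipid concentration also lies inside the measured range, with the vesicles and protocol unchanged.

She should go ahead with dose = intercept + slope × 250 µM, keeping the concentration units consistent. As an arithmetic check, the answer should lie about a quarter of the way from her dose at 200 µM to her dose at 400 µM. She can then read the plates at 20 minutes as usual. No spectra are needed.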